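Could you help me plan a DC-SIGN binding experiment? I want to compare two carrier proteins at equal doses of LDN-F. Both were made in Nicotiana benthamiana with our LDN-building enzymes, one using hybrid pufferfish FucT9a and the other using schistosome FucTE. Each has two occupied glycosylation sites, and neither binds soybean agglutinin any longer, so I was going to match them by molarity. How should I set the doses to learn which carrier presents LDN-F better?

Measure the glycans first, because equal protein may deliver very unequal LDN-F. The lectin goes blank whether GalNAc is masked or missing. FucTE tends to put LDN-F on most glycans, while FucT9a gives less, along with substantial fucosylated terminal GlcNAc. That side product could itself contribute to binding by a fucose-recognizing receptor such as DC-SIGN.

1. Run an anti-LDN-F blot that includes each carrier made without added fucosyltransferase.
2. Release glycans with PNGase A and label them with anthranilic acid. Collect negative-mode spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. The controls' antennae should disappear completely.
3. On cores bearing xylose and fucose, assign surviving m/z 1860 to single LDN-F and 1657 to fucosylated GlcNAc.
4. Divide each peak by total glycan intensity after digestion, and check the ranking against the blot. Use the LDN-F shares to set approximate doses.

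If 1657 is substantial, adjusting doses cannot isolate the carrier's effect. Remake both proteins with FucTE and measure again, since these enzyme tendencies rest on semiquantitative evidence from one carrier.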